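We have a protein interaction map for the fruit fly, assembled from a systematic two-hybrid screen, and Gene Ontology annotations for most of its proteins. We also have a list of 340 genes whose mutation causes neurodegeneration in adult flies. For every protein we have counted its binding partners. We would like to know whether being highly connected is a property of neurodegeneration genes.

Suppose a gene's partner count is k = f(a) + δd + noise, where a is its combination of functions and d is 1 for disease genes and 0 otherwise. Complexes are dense and metabolism is sparse, so f varies even under systematic screening. Averaging over disease genes D and controls S gives

Expected gap = δ + Σₐ[P(a|D) − P(a|S)]f(a).

Degeneration arises when particular processes fail, so uniform controls leave the sum standing. Matching degree would simply erase the gap. To isolate δ, we must equalise functions.

Exact combinations are too rare to match, so approximate them with several dozen broad process terms, omitting electronic and interaction-derived annotations. Terms cannot be filled separately, because each gene carries several. Instead, draw 340 annotated non-disease network genes and compute Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ count genes with term t. Propose random swaps with the remaining pool, accepting only decreases, until zero or a plateau within 100,000 proposals.

Build 1,000 sets independently. The fraction with median degree at least as extreme as yours estimates p. Report unmatched draws too, since the size of the correction in flies must be measured.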